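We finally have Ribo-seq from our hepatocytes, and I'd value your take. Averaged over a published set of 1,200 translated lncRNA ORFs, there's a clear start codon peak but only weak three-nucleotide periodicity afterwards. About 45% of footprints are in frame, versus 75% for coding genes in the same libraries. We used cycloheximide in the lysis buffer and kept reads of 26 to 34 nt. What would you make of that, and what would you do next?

My best bet is that a minority of these ORFs are well translated in your hepatocytes and the rest contribute background. The 75% for coding genes shows that the libraries are good. Since random reads give 33% in frame, 45% is what you would get if roughly 30% of the footprints came from normal translation. That is a share of reads, so it could represent very few ORFs, especially if the list came from other cell types. Retest each ORF for translation before interpreting the average.

I would first rank the ORFs by footprint count and plot each one's in-frame fraction, excluding the first and last few codons. A subset near 75% with the rest near 33% would support a mixture. If a few loci dominate, inspect them for embedded snoRNAs, repeats or overlapping coding exons, and remove those regions and multimapping reads. Check the start peak too, since a handful of pileups can create it. Cycloheximide in lysis buffer alone is unlikely to explain the difference.

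Next, keep only the read lengths that phase best on coding genes, often 28 to 30 nt, and apply their length-specific P-site offsets to the lncRNAs. Your 26 to 34 nt window can admit fragments protected by other proteins, which matter more on weakly translated RNAs. A length distribution unlike that of coding footprints, measurable with FLOSS, would point to this. If individual ORFs phase well in the wrong frame, check their coordinates and look for overlapping ORFs.

Then pool replicates and call translation per ORF with RiboCode or ribotricer, restricting to transcripts expressed in your cells. Run coding regions matched for length and depth as positive controls, and 3′ UTR ORFs as negatives, so you can distinguish untranslated from too sparse to call. Replot the full, confirmed and unconfirmed sets separately beside coding genes, with each ORF weighted equally, ideally selecting in one replicate and plotting another. Describe the class from the confirmed set, since a feature concentrated in the unconfirmed ORFs may have nothing to do with translation.

If important candidates remain ambiguous, harringtonine or lactimidomycin profiling can confirm initiation, and tagging with a start codon mutant control can test for a product.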